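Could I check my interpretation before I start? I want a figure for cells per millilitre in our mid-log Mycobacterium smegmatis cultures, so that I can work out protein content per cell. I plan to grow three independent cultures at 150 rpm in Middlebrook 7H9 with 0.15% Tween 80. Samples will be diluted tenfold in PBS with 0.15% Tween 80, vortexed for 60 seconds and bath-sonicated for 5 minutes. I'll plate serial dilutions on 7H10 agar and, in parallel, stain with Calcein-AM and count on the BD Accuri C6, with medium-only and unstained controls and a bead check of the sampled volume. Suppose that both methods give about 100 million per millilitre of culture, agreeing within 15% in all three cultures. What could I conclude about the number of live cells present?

The agreement would be reassuring only for errors that the two methods don't share, so consider what each one counts. A colony grows from a particle containing at least one culturable cell, and a calcein-positive event is a particle containing at least one esterase-active cell. A clump of ten bacteria scores as one in both. Your blanks and beads check background and volume, but neither can reveal this.

M. smegmatis has a waxy envelope and readily stays attached after division. Tween 80 reduces aggregation without abolishing it, and the cells also hydrolyse it as they grow. Vortexing and bath sonication loosen large clumps but commonly leave small, tight ones, even in a suspension that looks smooth. If just a fifth of the particles held six cells each and the rest were single, you would have twice as many cells as counts. That is quite plausible here, and far exceeds your 15% agreement.

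Sonication could also injure cells, lowering both counts together. However, mycobacteria are tough, and five minutes in a bath that stays cool is unlikely to kill enough to rival the clumping error.

You could conclude that there are about 100 million viable particles per millilitre, which is a lower bound on live cells. The true number is probably higher, at a rough guess by twofold to severalfold. Since your protein assay includes every cell in every clump, protein per cell would be overestimated by the same factor. Before using the figure, examine the processed suspension microscopically, with a membrane stain to show septa, and count the cells per particle. Then try repeated passage through a fine needle and see whether counts rise to a plateau as the high-scatter events disappear. Use that plateau once microscopy shows mostly single cells, or correct by the measured mean number of live cells per particle.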